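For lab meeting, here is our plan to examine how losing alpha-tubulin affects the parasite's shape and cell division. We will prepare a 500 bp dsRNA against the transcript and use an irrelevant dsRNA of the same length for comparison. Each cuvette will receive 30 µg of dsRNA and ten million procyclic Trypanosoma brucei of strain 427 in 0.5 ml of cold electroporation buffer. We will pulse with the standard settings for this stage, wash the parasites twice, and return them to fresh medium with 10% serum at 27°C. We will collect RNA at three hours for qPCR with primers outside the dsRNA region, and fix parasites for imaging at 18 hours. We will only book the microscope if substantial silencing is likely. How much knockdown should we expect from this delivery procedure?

Substantial silencing requires a working RNAi pathway, enough dsRNA inside the cells, and sampling before the effect fades. Procyclic T. brucei 427 has the machinery to process long dsRNA, and direct delivery needs no engineered polymerase or repressor.

Dose is unlikely to be limiting. A 500 bp duplex weighs about 500 × 660 = 330,000 g/mol, so 30 µg divided by that is about 91 pmol. Multiplying by Avogadro's number gives 5.5 × 10¹³ molecules, or 5.5 million for each of the ten million cells. Even slight uptake should suffice for an abundant transcript, and the tandem alpha-tubulin genes are too similar for some copies to escape.

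Poor plasmid transfection efficiency might suggest that few cells will respond, but dsRNA needs only to reach the cytoplasm. The washes and serum nucleases act after entry and cannot reach internalized RNA. Cold buffer and the pulse could disturb transcript levels or shape, but the exposure is brief and the irrelevant dsRNA control shares it. Trypanosomes also lack the interferon response that complicates long dsRNA treatment in mammalian cells.

Residual dsRNA could masquerade as surviving message, but primers outside its sequence prevent that. The effect is transient, yet three hours should fall near maximal depletion. Existing microtubules will persist, but 18 hours allows cells to attempt division while short of new tubulin, even if the mRNA has begun recovering.

The reasonable expectation is therefore roughly 80–90% less alpha-tubulin mRNA than in the control at three hours, with a smaller fall in total protein. By 18 hours, many cells, probably most, should be rounded and have multiple nuclei and kinetoplasts because cytokinesis has failed. Confidence is high for substantial silencing and moderate for the exact percentage. Book the microscope and proceed as planned.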